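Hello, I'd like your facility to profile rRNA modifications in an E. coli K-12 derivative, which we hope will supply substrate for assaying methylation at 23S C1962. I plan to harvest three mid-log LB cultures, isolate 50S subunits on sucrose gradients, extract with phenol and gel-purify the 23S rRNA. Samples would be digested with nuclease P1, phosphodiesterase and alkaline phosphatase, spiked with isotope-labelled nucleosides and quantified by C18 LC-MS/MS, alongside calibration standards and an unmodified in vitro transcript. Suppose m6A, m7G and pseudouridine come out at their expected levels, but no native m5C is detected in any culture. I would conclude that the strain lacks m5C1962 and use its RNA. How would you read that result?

Digesting to nucleosides throws away position, so we first need to know whether total m5C can speak for one site. Here it can, because C1962 is the only known m5C in E. coli 23S rRNA. The other two ribosomal sites are in 16S, which the gradient and gel should remove. Any carryover would add m5C, so it could not explain an absence.

Next we can ask whether the sample could lose signal that the standards retain. Cytidine derivatives elute early on C18, where salts can suppress ionization, but labelled m5C in the same injection experiences the same suppression. I take your result to mean that this spike is seen normally. One residue in roughly 2,900 should be comfortably measurable, and the calibration tells us how little residual methylation could escape detection.

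The spike does skip digestion, so it cannot vouch for release from RNA. However, m5C does not resist this enzyme mixture, and the expected amounts of the other modifications argue for good digestion. Contaminating deaminase could destroy m5C before spiking, but it should also turn cytidine into uridine, which would be conspicuous in your transcript of known composition. Neither route plausibly removes all the m5C unnoticed.

Could we have isolated RNA that has simply not been methylated yet? That is unlikely, since mid-log 50S fractions are mostly mature and the other marks are present. Finally, the C1962 methyltransferase, RlmI, can act on protein-free 23S rRNA, so phenol-extracted material is a sensible substrate.

I would read the result as you do and go ahead as planned. With the labelled standard visible and the other modifications at expected levels, I am confident that the strain lacks m5C1962 down to the assay's detection limit, and the risk of a false absence is small.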